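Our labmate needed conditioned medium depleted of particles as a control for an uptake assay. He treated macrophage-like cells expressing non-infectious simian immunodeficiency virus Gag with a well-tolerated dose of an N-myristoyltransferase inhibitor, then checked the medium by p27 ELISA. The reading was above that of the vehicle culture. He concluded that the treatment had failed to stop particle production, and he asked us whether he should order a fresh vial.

The inhibitor may have worked. The ELISA also counts soluble Gag, which can apparently escape when assembly is blocked, so antigen can rise while particles vanish. That behavior is uncertain for simian Gag, so he should test it. He should clear the medium at 3,000 g for 10 minutes, pellet it through 20% sucrose at about 120,000 g for one hour at 4°C, and blot equal proportions of treated and vehicle pellets. A lost band with steady cellular Gag indicates particle depletion, although the medium would still contain antigen.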